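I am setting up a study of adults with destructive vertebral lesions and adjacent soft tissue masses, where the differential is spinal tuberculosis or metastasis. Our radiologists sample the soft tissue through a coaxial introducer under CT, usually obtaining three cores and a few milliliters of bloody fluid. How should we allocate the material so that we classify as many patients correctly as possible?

Most teams would give pathology the cores and microbiology all the fluid, losing any tumor cells that only suction collected. Instead, aspirate through the same introducer after coring, just before removing it. Reserve sterile portions for culture and tuberculosis PCR, and always fix the rest in formalin for a cell block. Accept malignancy from either specimen. Blocks are weaker alone but reveal different cancers, possibly halving misses in the lung. Evidence is sparse and may not transfer to the spine, so track how many confirmed cancers only your blocks find.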